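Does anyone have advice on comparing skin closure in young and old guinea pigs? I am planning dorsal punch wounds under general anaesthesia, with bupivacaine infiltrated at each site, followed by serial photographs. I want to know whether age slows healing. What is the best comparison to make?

The usual choice is to dose everyone alike and compare closure days. However, in mouse punch wounds, local bupivacaine slows early closure without changing the finishing day, and can hide genotype differences. Allow that it might obscure age effects in guinea pigs too.

Results vary across labs, so randomise some young animals to drug or saline concurrently, looking for an early lag that would flag masking. For the age comparison, use sterile 0.9% saline, general anaesthesia and identical vet-agreed analgesia. Photograph daily, score blind relative to day 0, and compare area under the curve for days 0–5.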